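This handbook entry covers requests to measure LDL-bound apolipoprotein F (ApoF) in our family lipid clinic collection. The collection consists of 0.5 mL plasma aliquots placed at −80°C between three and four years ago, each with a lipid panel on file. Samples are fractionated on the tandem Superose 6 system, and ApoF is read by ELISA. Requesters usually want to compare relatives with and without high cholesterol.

These aliquots have been frozen for years, long enough for much of their ApoF to have fallen off LDL.

1. Assay fractions from before LDL until past albumin, because the detached protein runs near 96 kDa.
2. Add the ApoF amounts in the LDL and 96 kDa peaks, since both began on LDL. Divide by the plasma volume injected.
3. Omit the 470 kDa HDL-associated peak, which seems unaffected by storage.
4. Match relatives for storage time, and verify that a fresh sample has no 96 kDa peak, because this estimate has had little validation.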